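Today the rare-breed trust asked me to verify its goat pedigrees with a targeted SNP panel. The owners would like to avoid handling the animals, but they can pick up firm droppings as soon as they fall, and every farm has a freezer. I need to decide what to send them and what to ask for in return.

I want the goat cells washed off the surface before anything freezes, since shaving frozen droppings could leave most loci blank. I will send roomy tubes containing my kit's starting volume of lysis buffer. Owners must shake one fresh dropping in each, keeping it whole, then take it out and freeze the liquid at −20°C. Merely soaking it will not do. I will fetch the washes frozen and extract them within a month. Goats are an extrapolation, so I will first check call rates and agreement between duplicates.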